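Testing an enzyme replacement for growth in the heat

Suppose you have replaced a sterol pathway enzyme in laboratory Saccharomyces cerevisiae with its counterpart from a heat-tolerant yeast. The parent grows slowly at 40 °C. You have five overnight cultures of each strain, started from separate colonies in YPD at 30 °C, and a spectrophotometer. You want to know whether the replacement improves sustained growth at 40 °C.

A heat tolerance benefit can remain invisible for a day or two after warming, possibly because cells still use components made at 30 °C. One growth curve can therefore miss it. Grow each culture at 40 °C from OD600 0.1, and every 24 hours record its density and dilute it back to 0.1 in fresh YPD. Plan seven passages, continuing even if the first two show nothing, and add more if densities still drift. Then compare the strains' stable 24-hour densities by a two-sided Welch's t-test, using each lineage's mean over the last three passages.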